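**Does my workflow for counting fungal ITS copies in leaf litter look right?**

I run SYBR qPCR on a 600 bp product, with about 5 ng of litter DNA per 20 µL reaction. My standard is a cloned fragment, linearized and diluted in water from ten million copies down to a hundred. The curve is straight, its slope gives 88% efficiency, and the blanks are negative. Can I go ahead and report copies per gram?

Check one thing first. Your standards contain almost no total DNA, and with products this long, such wells can amplify less efficiently than DNA-rich ones. They cross the threshold late, which can inflate your litter counts severalfold. Since the whole dilution series lags, its slope can still look respectable.

Rerun with non-target DNA that lacks your primer sites, such as pUC19, at 0.05 ng/µL final. That is 1 µL of a 1 ng/µL stock per reaction. Put it in the master mix shared by standards, samples and blanks, so that weak extracts are covered too.

Then export fluorescence without baseline subtraction and let LinRegPCR estimate each well's baseline. Fit log10 fluorescence against cycle over four to six exponential cycles. Percent efficiency is 100 × (10^slope − 1). You want standards and litter samples to agree, within the range of 70–110%. Blanks should stay negative and melt peaks should be unchanged.

The evidence for this is limited and not every master mix responds, so include wells without the added DNA for comparison.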